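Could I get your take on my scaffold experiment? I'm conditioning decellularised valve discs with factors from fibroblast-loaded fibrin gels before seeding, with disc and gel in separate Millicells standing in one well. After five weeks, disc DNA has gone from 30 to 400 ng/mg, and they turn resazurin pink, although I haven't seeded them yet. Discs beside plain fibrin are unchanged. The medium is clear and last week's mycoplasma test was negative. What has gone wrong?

Your fibroblasts have most likely seeded the discs for you. They can leave fibrin as it degrades and may spread over the well floor into the neighbouring standing insert. Check your pore size: 8 µm lets them through and 3 µm can. Even 0.4 µm does not guarantee separation over five weeks, since cells might pass through a damaged membrane, over the rim or on forceps. Crossover with such fine membranes varies between labs, so confirm it in your wells.

Look at the well floor and both membrane faces today, then stain a disc with calcein AM and Hoechst and section it for H&E. Spread, living, nucleated cells would confirm it.

Slow microbial growth is much less likely with clear medium, but if you find no fibroblasts, culture a disc fragment for bacteria and fungi, and replace the source cultures if positive. Adsorbed DNA from dying cells could raise the DNA reading, but would not explain resazurin reduction by a rinsed disc in a fresh well.

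Restart with new discs and 0.4 µm hanging inserts, keep medium below the rims, use separate forceps and change plates at each feed. Aprotinin at about 100 KIU/mL will slow fibrin breakdown. Test a spare disc weekly with resazurin, and stain one for nuclei before seeding the rest. If cells still appear, switch to 0.22 µm filtered conditioned medium, replaced every two days.

The current discs can't count as cell-free conditioned scaffolds, but keep them for histology, as they may show how well your matrix supports recellularisation.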